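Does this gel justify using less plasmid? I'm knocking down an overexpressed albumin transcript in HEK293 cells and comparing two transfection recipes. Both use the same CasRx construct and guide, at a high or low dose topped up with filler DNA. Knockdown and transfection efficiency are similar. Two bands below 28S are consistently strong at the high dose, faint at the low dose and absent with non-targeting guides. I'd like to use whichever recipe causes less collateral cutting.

Yes, use the low dose. Those bands become deceptive across different orthologs, which may prefer different RNAs. DjCas13d can spare rRNA while disrupting many genes, so such comparisons need an untargeted reporter. You have CasRx with one guide in both recipes, so its preferences are constant and weaker fragments reasonably indicate less collateral activity.

Load equal RNA, compare the fragment-to-28S ratio across replicates, and keep the lowest dose that gives adequate knockdown. Describe the cutting as reduced, since faint bands mean that some remains.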